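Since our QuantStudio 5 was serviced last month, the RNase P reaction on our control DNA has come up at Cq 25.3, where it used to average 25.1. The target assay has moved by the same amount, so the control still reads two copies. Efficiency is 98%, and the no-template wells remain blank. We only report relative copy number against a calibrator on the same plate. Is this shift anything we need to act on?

No, you don't need to act on it. A shift of 0.2 cycles is within ordinary run-to-run variation, and a small offset is unsurprising after a service, since recalibration can slightly change where the curves cross the threshold.

Because the target and RNase P moved together, the delta Cq is unchanged, and your same-plate calibrator cancels any offset shared across the run. With the control still reading two copies, 98% efficiency and blank no-template wells, the results since the service stand, and there is no reason to repeat plates or adjust the threshold to recover the old value.

Record the service date and the new average in your QC log so the step is explained when someone reviews it later. If you chart the control's raw Cq, keep your existing limits unless the offset starts triggering false flags, in which case you can reset the mean from about 20 runs since the service. The control's delta Cq is the more useful number to trend, because it is what your calls depend on.

I would only look again if the two assays began moving apart, replicate standard deviations regularly exceeded about 0.15 cycles, or the Cq kept climbing. A fresh aliquot of control DNA would be the first check then. For now, carry on as usual.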